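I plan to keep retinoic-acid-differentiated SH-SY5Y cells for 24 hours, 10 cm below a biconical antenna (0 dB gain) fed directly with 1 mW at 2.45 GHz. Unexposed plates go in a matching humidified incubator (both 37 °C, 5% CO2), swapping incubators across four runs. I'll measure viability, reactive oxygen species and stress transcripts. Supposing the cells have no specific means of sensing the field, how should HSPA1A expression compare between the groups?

Since HSPA1A responds to heat, the difference to check is whether your exposed plates run warmer. Swapping incubators would not cancel that, because any heating follows the antenna. However, 1 mW gives only roughly 0.008 W/m² at 10 cm in free space. Metal walls can redistribute the energy and create local peaks, but they cannot add power. Even if one plate absorbed the entire milliwatt, a rough heat loss of 0.1 W per degree would leave it only about 0.01 °C warmer. Heat-shock induction generally takes a rise of a few degrees, and there is no amplifier here to add waste heat. I am assuming the generator sits outside the incubator.

The incubators themselves may differ by a few tenths of a degree, or slightly in CO2. Those small offsets stay with the unit, so two runs in each arrangement should balance them.

With no specific means of sensing the field, HSPA1A expression should be essentially the same in both groups, with an exposed-to-control ratio near 1 and only ordinary variation between runs. This exposure is far too weak to induce it by heating.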